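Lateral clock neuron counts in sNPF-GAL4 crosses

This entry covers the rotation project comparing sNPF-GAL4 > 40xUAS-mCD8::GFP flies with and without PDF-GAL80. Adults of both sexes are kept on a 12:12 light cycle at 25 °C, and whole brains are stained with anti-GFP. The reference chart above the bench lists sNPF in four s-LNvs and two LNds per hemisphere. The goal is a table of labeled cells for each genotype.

1. Budget for roughly zero labeled s-LNvs and LNds per hemisphere in females, and under 0.5 of each in males. The chart describes the peptide, and this driver seldom reveals those cells even after staining.
2. Pilot each sex without GAL80. These expectations are provisional, and other insertions may differ.
3. Collect near ZT20 and mark cells by Timeless and PDF before viewing GFP, so that negative cells get counted. Check for green mushroom bodies to exclude a failed cross or stain.
4. Dissect k/(2rf) brains to find k positives, using the pilot's positives per hemisphere (r) and countable fraction of hemispheres (f). Using the chart can leave you about tenfold short.
5. If n brains show nothing, switch drivers or report 1 − 0.05^(1/n) as the 95% upper limit on the fraction of brains labeled. Zero observed does not establish absence.
6. Verify PDF-GAL80 against PDF-GAL4. With sNPF-GAL4, the s-LNvs are usually dark whether or not the repressor works.
7. Record animals, hemispheres, identified cells and positives, so that others can plan from your rates.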